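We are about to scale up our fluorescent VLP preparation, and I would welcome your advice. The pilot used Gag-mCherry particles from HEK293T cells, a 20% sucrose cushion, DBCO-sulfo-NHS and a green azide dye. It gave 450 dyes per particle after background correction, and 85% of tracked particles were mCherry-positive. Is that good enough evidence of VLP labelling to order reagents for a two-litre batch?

Hold the order until you know whether the other 15% explain the signal. They are probably extracellular vesicles, which can take almost all the dye despite having the same parent cells. They would need 450/0.15 = 3,000 dyes each. Label vesicles from an identically grown mock transfection, matching the pilot's vesicle concentration and chemistry, and see whether they approach that figure. Also image the pilot and count what fraction of mCherry spots are green. If vesicles suffice and that fraction is small, switch to vesicle carriers or try genetic display.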